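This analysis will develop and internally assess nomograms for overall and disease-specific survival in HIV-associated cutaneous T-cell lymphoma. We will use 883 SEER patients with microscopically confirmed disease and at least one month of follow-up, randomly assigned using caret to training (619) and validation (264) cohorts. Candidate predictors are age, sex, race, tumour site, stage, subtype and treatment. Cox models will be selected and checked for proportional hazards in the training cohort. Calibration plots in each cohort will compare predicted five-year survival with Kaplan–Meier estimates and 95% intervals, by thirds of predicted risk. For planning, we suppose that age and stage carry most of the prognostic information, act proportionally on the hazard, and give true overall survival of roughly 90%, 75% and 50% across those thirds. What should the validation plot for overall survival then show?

Let's start with what feeds each point. We have 264 validation patients, so each third holds about 88. With true five-year survival of 90%, 75% and 50%, we expect roughly 9, 22 and 44 deaths under complete follow-up. That gives 95% intervals of roughly ±6, ±9 and ±10 percentage points, somewhat wider with censoring.

Could an unlucky split distort the picture? With 619 and 264 patients, the chance difference in a common characteristic, such as advanced stage, has a standard error of at most about four percentage points. More importantly, our predictions are conditional on age and stage. If validation patients happen to be older, their predicted and observed survival both fall, which moves the points along the diagonal. To push them well off it, we would need different relationships between predictors and outcome in the two cohorts, and random allocation creates no systematic difference of that kind.

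What about overfitting during model selection? We have up to roughly 175 training deaths by five years for seven candidate predictors, some with several levels. Two strong predictors carry most of the information, and proportional hazards holds by assumption. We might therefore see predictions that are slightly too extreme, but probably by only a few percentage points, well within those intervals.

So we should draw three well-separated points close to the 45-degree line, at about 90%, 75% and 50% on both axes. Their intervals should usually cross the diagonal, with the widest in the highest-risk third, and be about one and a half times as wide as in the training plot. Departures of around five points would be ordinary sampling noise. We would read that as good internal calibration in this SEER population.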